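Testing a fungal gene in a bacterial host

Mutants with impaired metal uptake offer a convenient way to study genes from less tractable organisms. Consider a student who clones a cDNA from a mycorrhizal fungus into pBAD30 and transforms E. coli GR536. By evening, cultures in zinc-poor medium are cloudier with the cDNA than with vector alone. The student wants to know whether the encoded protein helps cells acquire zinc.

Validate the vector-only culture against plasmid-free and inactive-insert cultures before interpreting the difference. GR536 carries prophage ϕ80, and intact pBAD30 promotes lysis. Because disrupting the cloning site reduces this effect, a cDNA can improve growth without supplying any zinc. The warning sign is that only the vector-only culture fares badly.

Record OD600 about every six minutes in both zinc-poor and replete media. Linear plots reveal stalls below about 0.25 that an evening reading misses, and lysis in replete medium argues against starvation. Near the stall, take viable counts and titre cleared supernatants on a sensitive lawn. A matched ΔfhuA lawn should show no ϕ80 plaques.

To repair the assay, excise the host's resistance cassettes with FLP and substitute an inactive-insert control. Confirm that it grows like the plasmid-free host, since the prophage persists. Complementation then means outgrowing this control specifically under zinc limitation, while transport requires direct uptake measurements.

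Evidence for the effect is limited to this pairing, so other empty vectors remain acceptable if they pass the same checks.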